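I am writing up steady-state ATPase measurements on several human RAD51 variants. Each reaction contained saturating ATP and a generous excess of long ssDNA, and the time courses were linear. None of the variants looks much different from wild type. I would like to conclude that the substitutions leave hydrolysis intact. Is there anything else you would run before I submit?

The generous excess of ssDNA is what catches my eye. Wild-type RAD51 loses activity past its DNA optimum, so it can match a variant whose best turnover is almost twofold lower. Repeat the comparison near 3 nucleotides per protomer, bracketing that with 0, 1, 2, 4, 6, 10 and 30 for each protein while protein and ATP stay fixed. Then see where each curve peaks. A shift toward more DNA suggests impaired binding or assembly, whereas a lower peak in the same place argues against weak binding. Withhold your conclusion until you have compared the maxima.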